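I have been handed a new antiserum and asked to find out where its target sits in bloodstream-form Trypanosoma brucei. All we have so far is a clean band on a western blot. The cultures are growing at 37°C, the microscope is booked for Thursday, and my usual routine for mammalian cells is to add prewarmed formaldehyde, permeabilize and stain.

Since the location is unknown, the protein could lie under the variant surface glycoprotein (VSG) coat. That makes my routine risky. Warm formaldehyde apparently cross-links mobile VSG over shorter proteins, and Triton cannot reopen it because detergent only takes away the lipid. I could get a blank slide beside a perfect tubulin control.

So my cells have to be cold before any fixative touches them. I will dilute them into five volumes of ice-cold PBS, pH 7.5, with 10 mM glucose and 40 mM sucrose, spin at 4°C, wash once and resuspend cold. The glucose stays in because starved cells can shed VSG. Then I will add an equal volume of ice-cold 6% paraformaldehyde and leave them at 0°C for 10 minutes. After two washes, I can attach, block and stain at room temperature.

The evidence covers only two proteins, so I will also fix a portion at 37°C and image both identically, with and without 0.1% Triton. A signal needing cold but no detergent would suggest an external epitope sheltered by the coat.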